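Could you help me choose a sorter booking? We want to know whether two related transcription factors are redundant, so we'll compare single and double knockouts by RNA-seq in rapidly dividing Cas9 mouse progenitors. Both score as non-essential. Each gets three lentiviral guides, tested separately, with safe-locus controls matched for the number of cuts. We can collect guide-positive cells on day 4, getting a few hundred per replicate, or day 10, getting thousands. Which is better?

Most people would worry about extra DNA damage in the double knockout, but your cut-matched controls cover that.

The bookings also differ in how long the system runs unobserved. Given time, turnover and adjustment can cancel an initial change. When certain oily drug formulations are digested in a test vessel, aqueous drug drops sharply within minutes, possibly because solubilising capacity is briefly exceeded, and then rebounds enough for the final sample to understate the fall.

In your cultures, the rebound might come from functional cells overtaking knockouts or from the knockouts adapting. Nobody has settled which. If the single-knockout responses faded while the double's remained, you would declare the factors redundant although each has targets of its own.

Take day 4. An edited pool can show a large response on days 3–5 and lose it by about day 7, and neither sorting nor a non-essential score prevents that. A few hundred cells are workable with about eight replicates. Add day 2 if losing both factors might be lethal. Since other labs don't consistently see the fading, check by carrying some cells to day 10, with matched controls and frameshift measurements at both times. Don't call either single knockout silent on the late sample alone.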